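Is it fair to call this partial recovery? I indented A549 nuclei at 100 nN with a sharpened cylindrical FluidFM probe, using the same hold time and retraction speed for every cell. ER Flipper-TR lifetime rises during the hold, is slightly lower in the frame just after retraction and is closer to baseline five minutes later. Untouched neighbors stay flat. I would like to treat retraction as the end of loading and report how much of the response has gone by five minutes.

Yes, that reading is appropriate. Retraction becomes a problem when a pyramidal probe is pulled out of a deep nuclear indentation. That seems to impose fresh stress, sending envelope and ER lifetimes higher than they were during the hold. You used a sharpened cylinder, for which a level or slightly lower reading is expected, and your first retracted frame agrees. Go ahead with the ordinary calculation.

1. Outline the envelope, the ER and the contact site in each cell. Keep them apart, because a cylinder loads the contact strongly and the wider ER less, so an overall average would dilute the local response.

2. Fit the photon decays with a two-exponential reconvolution. Hold the short component fixed within an image and take the long component as your lifetime.

3. Subtract baseline from the last lifetime in contact. This is the response present when loading ended.

4. Calculate the recovered fraction as (last contact lifetime − five-minute lifetime) / (last contact lifetime − baseline lifetime). Zero means that nothing has recovered, and one means a full return. Where a region barely responded, give only the absolute change, since a small denominator makes the ratio unstable.

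5. Summarize across cells with an uncertainty interval, and show the individual values. Plot the untouched neighbors over the same period so readers can see that drift does not account for the decline.

6. State the probe shape, force, hold duration, retraction speed and frame duration, with retraction marked as time zero.

Your two frames after retraction are enough for the fraction you want. If you later need a time constant, collect more frames along the decline. Describe the result as partial recovery of Flipper lifetime, consistent with easing membrane tension, since what the dye directly senses is lipid packing.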